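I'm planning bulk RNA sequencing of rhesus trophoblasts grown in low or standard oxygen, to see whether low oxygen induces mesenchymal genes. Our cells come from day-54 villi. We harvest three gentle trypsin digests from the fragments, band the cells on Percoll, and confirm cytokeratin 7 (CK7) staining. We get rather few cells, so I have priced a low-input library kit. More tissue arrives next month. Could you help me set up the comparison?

Cultures like yours contain whatever leaves the villi first and then survives the gradient and plating. In early rhesus tissue, that tends to be a small population in which perhaps half the cells carry both CK7 and vimentin. Their identity is unresolved. If oxygen changes their survival, you could mistake a change in cell mixture for induction of mesenchymal genes.

The biggest improvement is to collect later digests. Although prolonged digestion sounds likely to release stroma, it can deliver many more trophoblasts, at roughly nine-tenths purity or better once separated and plated.

1. Incubate minced, washed villi at 37 °C without shaking, using 0.1% trypsin for 10 minutes followed by 0.2% for 10 minutes.
2. Follow with six shaken 30-minute incubations in 0.2% at the same temperature. Settle the fragments after each digest, remove the supernatant and supplement it to 10% serum.
3. Pellet and combine digests 4–8 for sequencing. Carry digests 1–3 along separately as a staining comparison.
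4. Strain through gauze and nylon mesh, spin for 20 minutes over 30%/65% Percoll steps, and wash the interface band. Plate on collagen and store any surplus frozen in 10% DMSO.
5. At 24 hours, label CK7, vimentin and nuclei in the same wells, counting 100–200 cells per field. Proceed if 100 × (CK7-positive cells − double-positive cells) / total nuclei reaches 90.
6. Divide each placenta's qualifying cultures between the oxygen conditions and analyze expression paired by placenta. Stain sister wells again at harvest, and measure RNA yield before buying the kit.

The exact changeover between digests has not been established, and the evidence is from just one lab. Since this schedule is new to you, first test each of the eight fractions for purity, cell number, attachment and post-thaw recovery. Expect useful cells around digestion minutes 50–200, possibly sooner with stronger opening rounds, and finish when numbers drop or vimentin-only cells increase.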